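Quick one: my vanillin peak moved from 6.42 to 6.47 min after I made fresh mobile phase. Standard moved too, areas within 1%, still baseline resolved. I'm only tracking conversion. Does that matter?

No, a shift of 0.05 min is under 1% and is normal with fresh mobile phase, usually from a tiny difference in solvent ratio or pH. The standard moved with it, the areas agree and the peak is still resolved, so your conversions are unaffected. Just check that the peak still falls inside any automatic identification window, and carry on.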